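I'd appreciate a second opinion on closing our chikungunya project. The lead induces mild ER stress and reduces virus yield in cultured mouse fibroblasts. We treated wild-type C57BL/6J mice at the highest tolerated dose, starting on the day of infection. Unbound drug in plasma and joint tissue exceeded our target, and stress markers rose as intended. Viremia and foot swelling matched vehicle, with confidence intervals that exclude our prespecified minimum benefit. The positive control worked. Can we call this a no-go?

Yes, you can. I would hesitate over a host-directed compound that had failed in animals without interferon receptors, because such a model can remove a pathway the drug relies on. You used wild-type C57BL/6J mice, so that pathway was available. There is no deficient strain to compare with normal cells, and the ordinary reading applies.

For the closing report, first set the unbound tissue concentrations beside the potency in culture, and add the stress markers as evidence that the compound acted in the animals. Next, give the treatment differences in log10 viremia and foot swelling with their confidence intervals, marking the minimum benefit you specified. Those intervals carry the decision, since they exclude a useful effect, which a nonsignificant P value alone would not do. Include the positive control to show that the experiment could detect protection.

Then record a no-go for this lead against chikungunya. Treatment began early and you have no room to raise the dose, so I would move the resources to another candidate.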